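You can make a test identical for every sample, but you cannot make living things forget where they have been.

Take yeast. A genetic switch called the ADH2 promoter works strongly in cells raised on ethanol. Yet it is weak in minimal-medium cultures that reach ethanol by first exhausting glucose, possibly because protein synthesis is by then limited.

Or take winter wheat. Fluorescence from frozen and thawed leaves predicts winter survival poorly if you pick them just after cold hardening. Late-winter leaves do better, possibly because their membranes need real frosts first. In both cases, the route to the measurement changes the answer.

Now consider this proposal.

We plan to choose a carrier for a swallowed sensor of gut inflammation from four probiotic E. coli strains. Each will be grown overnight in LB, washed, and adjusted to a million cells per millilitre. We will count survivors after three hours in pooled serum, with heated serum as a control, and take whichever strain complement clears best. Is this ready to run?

Look at the route. Our cells will come from broth, while the ones we care about will come from an intestine. Broth is our ethanol-only flask, our leaf picked too soon. We could select a carrier that only looks easy to clear.

Neither yeast nor wheat tells you which medium to use. You have to know that a probiotic killed after LB can multiply in serum after glucose minimal medium. Nobody knows why, and the effect varies by strain. On thin evidence, cells from mouse feces resemble the minimal-medium cultures.

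So add M9 cultures with 0.4% glucose, without yeast extract or casamino acids. Rank each strain by its highest survival, and if you can, check the winner straight from colonized mouse feces, without regrowth.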